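Turning something down is easily mistaken for turning it off. When the source is strong or the response sensitive, what remains can spoil a baseline.

In reaching experiments with a rotated cursor, people are occasionally told to stop compensating deliberately, so that unconscious adaptation can be measured. Some deliberate aiming probably persists. Because aiming is strong early in relearning, a small fraction of it could make unconscious learning seem improved.

Plant cells given an inducible gene for making the hormone auxin can express it slightly without any inducer. That trickle can already promote growth into callus tissue, so comparing induced with uninduced cells hides the benefit. In both cases, the reference condition seems to contain the very thing it should exclude.

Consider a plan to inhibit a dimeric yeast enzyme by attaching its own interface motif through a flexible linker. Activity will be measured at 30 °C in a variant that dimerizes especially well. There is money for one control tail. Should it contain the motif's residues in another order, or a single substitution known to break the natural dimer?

The substitution, like the instruction or the withheld inducer, may only reduce what it is meant to remove. The magnifier here would be the linker, which keeps the weakened motif concentrated beside an undamaged site. For illustration, at an effective concentration of 10 mM, weakening the dissociation constant from 10 µM to 1 mM still leaves about 90% of sites capped. Both tails would inhibit, and a real block would be dismissed as an artifact.

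Choose the scrambled motif. A point-mutant tail can silence caspase-9, probably through residual binding, although for the yeast enzyme this remains a suspicion. Do not count on strong dimerization to eject the tail, as it may come with tighter tail binding. Retain the linker, shift the key contacts out of register, and compare equal concentrations of unfused, native-tail and scrambled-tail variant in the intended buffer. Call the block specific if the native tail inhibits and the scramble leaves full activity.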